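Could your assay be overlooking part of its target? Published contaminant lists do. Compiled chiefly from bacterial surveys, they let stray archaea through when used to clean groundwater sequence data, so the cleaned data look free of contamination when they aren't.

So do filter counts of Richelia, a symbiont of diatoms spotted by its orange fluorescence. In one host it sometimes fluoresces red, for no known reason, and goes uncounted while staying obvious in other hosts. In each case, success with familiar forms conceals failure with the rest.

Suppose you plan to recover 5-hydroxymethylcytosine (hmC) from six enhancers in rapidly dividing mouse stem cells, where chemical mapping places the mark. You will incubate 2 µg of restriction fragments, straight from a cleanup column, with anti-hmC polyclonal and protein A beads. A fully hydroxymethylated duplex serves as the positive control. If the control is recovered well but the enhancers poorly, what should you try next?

That control vouches for just one presentation of the target, and others may lack whatever recognition requires. It is your listed bacterium or orange symbiont. Its CpGs carry hmC on both strands, whereas enhancer hmC may face methylcytosine (mC) or plain C, and could be wrongly declared scarce.

The resemblance is one of logic only. The relevant fact is that one polyclonal binds short hmC/hmC and hmC/mC duplexes but very little hmC/C, for unknown reasons. More antibody doesn't rescue it, and its negligible binding to mC/mC gives no hint. Check your lot as follows.

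1. Prepare matched, labelled single-CpG duplexes with hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, annealing with excess unlabelled strand. Include single-stranded hmC DNA separately.
2. Incubate 0.75 nM probe overnight at 4°C with a few micromolar competitor duplex and antibody, initially at 1:100 and 1:200.
3. Run a cold native gel and compare the shifted fractions of hmC/C and hmC/mC.
4. Repeat the enhancer pull-down on fully denatured DNA, alongside an IgG control.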